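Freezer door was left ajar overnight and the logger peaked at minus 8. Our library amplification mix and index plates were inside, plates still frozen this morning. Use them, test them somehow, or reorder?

I'd use them. A single overnight excursion to minus 8 is very unlikely to have harmed either. Index oligos are stable, and yours stayed frozen. Amplification mixes use thermostable polymerases and generally tolerate several freeze-thaw cycles, so yours should be fine even if it softened.

Check that the plate seals are tight, and spin the plates after thawing and before opening to avoid carrying droplets between wells. Thaw the mix on ice and mix it gently but thoroughly.

If the next samples are irreplaceable, first amplify some spare adapter-ligated material or a diluted old library with suitable primers, at a known input and cycle number. Ideally, run an unaffected tube of mix alongside. Similar yield and size distribution mean you can carry on, and I'd reorder the mix only if yield is clearly lower on a repeat. The indexes don't need testing.

Mark the boxes with the date of the excursion, and see what else shared the freezer. Reverse transcriptase, ligase and transposase are less forgiving, so those deserve a control reaction before an important run.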